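It seems reasonable to blame the cell line when muscle precursors make few fibres. However, C2C12 cells given DNA with the polymer GenJet fuse poorly if treated in suspension, and better if left attached. Detachment and concentrated polymer possibly stress them. What looks like a limit of the cells can thus come from the way they were readied, which also matters to users of our imaging facility.

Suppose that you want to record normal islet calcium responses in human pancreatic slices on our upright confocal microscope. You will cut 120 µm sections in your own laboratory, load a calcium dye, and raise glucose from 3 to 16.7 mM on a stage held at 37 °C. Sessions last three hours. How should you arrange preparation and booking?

Your experiment also puts a harsh manipulation ahead of a test of normal behaviour, and shaken-up cells tend to perform below their ability. Sectioning is the counterpart of detachment, and the calcium rise that of fusion. Imaging too soon might lead you to score healthy cells as unresponsive.

You cannot omit sectioning, but you can wait. Cutting temporarily reduces glucose-stimulated insulin secretion, probably through stress, and several hours of rinsing appear not to cure it. Whether calcium signals suffer too needs checking. For your first donors, book one session on cutting day and another about 24 hours later, keeping adjacent slices on gas-permeable dishes at 30 °C. Load dye identically before each. If the rested slices respond more strongly, book all baseline imaging for the day after cutting.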